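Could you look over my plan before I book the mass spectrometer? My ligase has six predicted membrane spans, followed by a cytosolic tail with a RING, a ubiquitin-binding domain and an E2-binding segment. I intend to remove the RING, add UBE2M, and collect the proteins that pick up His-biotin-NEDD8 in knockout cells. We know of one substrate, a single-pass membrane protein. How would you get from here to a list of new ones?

Make two short tail fusions alongside your planned construct before you book anything. One should carry just the ubiquitin-binding domain, and the other should run from that domain through the E2-binding segment. Neither should include the RING.

Keeping all six spans looks safest, but it can yield a well-expressed protein with hardly any labeling activity. Domains annotated as binding ubiquitination machinery can be enough, even when the target sits in a membrane. That experience is limited to AMFR and its cause is unknown, so check it on your ligase as follows.

1. Express each fusion with tagged NEDD8 in your knockout, next to an unfused ligase control.
2. Confirm expression, then require both increased total conjugates and modification of your single-pass substrate. Drop anything that fails, however natural it looks.
3. Screen two passing constructs if available, purifying on nickel and then streptavidin.
4. Include free UBE2M and a binding-defective fragment, since a ubiquitin-binding bait may collect other ligases' substrates.
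5. Verify candidates against the complete ligase by endogenous co-immunoprecipitation, purified protein binding and denaturing ubiquitination assays.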